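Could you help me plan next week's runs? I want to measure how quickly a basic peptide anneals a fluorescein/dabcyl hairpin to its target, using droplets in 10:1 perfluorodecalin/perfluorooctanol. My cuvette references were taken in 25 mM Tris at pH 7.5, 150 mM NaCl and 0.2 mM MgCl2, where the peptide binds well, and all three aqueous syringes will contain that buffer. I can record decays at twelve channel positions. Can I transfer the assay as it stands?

Yes, you can. Transfers into this oil run into trouble when the buffer is low in salt, which can change a hairpin's decay in droplets without any warning from the cuvette. You already have 150 mM NaCl in every syringe, so there is nothing to reformulate.

Dilute the peptide and DNA separately before they meet, to avoid aggregates. Begin with the ordinary transfer controls, running hairpin and finished duplex with and without peptide and comparing them with the cuvette curves. As a rough guide, allow a few hundredths in amplitude fractions, up to a fifth in hairpin lifetimes and a few percent in the duplex lifetime. An equilibrated sample should read the same near the inlet and outlet.

Next, run the reaction and divide each of your twelve distances by the measured droplet speed. Obtain the annealed fraction α from F = (1−α)F_start + αF_product, including the instrument response and holding the normalised references constant. Plot α against time for your rate, and consider an intermediate only if structured residuals come and go.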